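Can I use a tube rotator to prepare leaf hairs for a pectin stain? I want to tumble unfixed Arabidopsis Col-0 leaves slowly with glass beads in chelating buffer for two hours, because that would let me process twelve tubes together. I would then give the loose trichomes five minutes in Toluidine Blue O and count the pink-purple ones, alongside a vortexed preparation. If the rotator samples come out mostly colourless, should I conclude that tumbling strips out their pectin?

No, because a five-minute stain cannot tell missing pectin from slow colouring. Among Col-0 trichomes freed by gentle stirring in chelating buffer, most stay clear or faint at five minutes, while most vortexed ones are already pink-purple. After an hour, both kinds show that colour, which indicates acidic pectin.

Your rotator also gives a gentle, prolonged release, but whether it produces the same lag is an open question. If it does, you would record pectin-containing hairs as negative. Settle the timing before running all twelve tubes.

1. Make one rotator preparation and one vortexed preparation, giving the latter three bursts of 30 seconds. Split each in half.
2. For each half, mix 20 µL of suspension with 20 µL of Toluidine Blue O. A conventional starting point is 0.02% (w/v) in water before mixing, used at room temperature.
3. Incubate in the dark, giving one half of each preparation 5 minutes and the other 60 minutes.
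4. Under brightfield, score about 50 trichomes per half. Count the pale ones too, and divide the number that are pink-purple by the total scored.
5. If the fractions are high and similar at both times in both preparations, keep five minutes. If either preparation needs the hour to reach a high fraction, give every sample the hour.
6. If both rotator halves stay mostly pale, try 120 minutes, and treat another portion with Ruthenium Red, a separate pectin stain. Run vortexed Col-0 with both dyes to show that they work. Look for pink-purple or red in the hair itself and disregard attached clumps. Even colouring shows that pectin is present without excluding a partial loss.
7. If the control stains but the rotator hairs stay pale with both dyes, measure pectin chemically before calling it missing.

Then release all twelve experimental samples identically, and stain them all for the time that this check supports.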